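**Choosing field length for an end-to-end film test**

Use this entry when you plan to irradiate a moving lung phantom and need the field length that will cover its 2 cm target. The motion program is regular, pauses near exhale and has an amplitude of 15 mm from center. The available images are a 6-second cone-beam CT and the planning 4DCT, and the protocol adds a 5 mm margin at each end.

A fast scan of large, exhale-weighted phantom motion can show little more than the target itself, so fields fitted to it can miss much of the path.

1. Acquire a scan of about 60 seconds, because it closely recovers the envelope for this motion.
2. Register on the phantom body and compare with the 4DCT maximum intensity projection to confirm the full length, about 50 mm.
3. Add the margins to the 4DCT volume, since 5 mm cannot replace missing travel. Plan to cover about 60 mm, even if the fast outline is shorter.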